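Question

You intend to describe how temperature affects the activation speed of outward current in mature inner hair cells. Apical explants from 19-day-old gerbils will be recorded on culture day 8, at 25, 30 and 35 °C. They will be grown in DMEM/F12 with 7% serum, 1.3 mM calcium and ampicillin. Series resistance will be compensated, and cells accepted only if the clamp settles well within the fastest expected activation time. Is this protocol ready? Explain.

Model answer

A sluggish clamp is the usual concern with fast kinetics, but the acceptance rule deals with that.

The protocol does, however, infer maturity from the donor's age, although the measurement comes after a long stay in artificial conditions. Maturity can be an actively maintained state. If the dish lacks the drive that maintains it, donor age no longer says what kind of cell is being measured.

The drive in this case is the resting transducer current, which depolarises the cell and is largely shut off by 1.3 mM calcium. The outward current remaining on day 8 will be the slow delayed rectifier. Activation will thus appear far too slow, and the temperature dependence will be assigned to mature cells whose fastest component was never measured.

The protocol is not ready. Although gerbil cells are recordable for at least eight days, ordinary medium costs them their fast BK current by about day 5. By day 8 they also carry about 100 pA of the immature inward rectifier.

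Culture them instead at about 40 µM free calcium, close to that of endolymph, by adding roughly 2.2 mM HEDTA and checking the free concentration. The larger resting transducer current helps preserve BK. Confirm its presence near −25 mV, 0.7–1 ms after a step from −84 mV, and look for the inward rectifier with hyperpolarising steps from −64 mV. Include acute cells as the standard for mature kinetics, since preservation may be incomplete.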